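A voltage dye's calibration is meant to say how many millivolts a change in glow represents. The reference voltages are often calculated from borrowed figures for how easily ions cross the membrane. Overstate sodium and chloride passage, and the dye looks too sensitive, however neat the curve. A wrong input has resurfaced as a wrong result.

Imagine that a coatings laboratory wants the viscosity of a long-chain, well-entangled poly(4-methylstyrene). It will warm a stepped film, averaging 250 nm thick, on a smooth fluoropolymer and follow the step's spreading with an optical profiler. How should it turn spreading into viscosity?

This calculation also needs an unmeasured input, and fitting will quietly transfer any mistake in it to the answer. The counterpart of ion passage is how much the liquid slides on its support. Understate that, and the polymer looks too runny.

Sliding is expressed as a slip length. For ordinary polystyrene on amorphous fluoropolymer, it is tens of nanometres only for short chains. Above roughly 100 kg/mol it settles at 300–350 nm, a scale given by monomer size times monomers between entanglements. That would mean a fivefold error here, if this relative behaves alike.

To find out, heat an identical film on bare silicon beside it. Fit that without slip, obtaining surface tension over viscosity, and take the viscosity from there. Keep the ratio fixed while fitting only slip on the fluoropolymer, and check that a second thickness agrees.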